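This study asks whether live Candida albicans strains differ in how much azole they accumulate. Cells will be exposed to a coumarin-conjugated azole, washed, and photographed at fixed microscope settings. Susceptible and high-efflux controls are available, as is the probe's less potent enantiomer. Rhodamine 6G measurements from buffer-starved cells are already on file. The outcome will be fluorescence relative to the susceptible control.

Load the probe during growth in YPAD, and analyze only runs in which the susceptible control is labeled. Reusing the rhodamine conditions could erase the contrast, since both controls can stay dark in PBS whether or not glucose is supplied.

Overnight cultures will be diluted 1:50 and shaken for two hours at 30 °C before dosing. We will start at 1 µM for two hours, adopt the lowest clearly visible dose, and reserve PBS for washes and mounting.

The imaging time will be fixed before the two enantiomers' time courses separate. Because the probe is an active drug, a late rise with the potent form may reflect membrane injury that admits more probe.

Each image will contribute its mean cell intensity minus mean background, and values will be averaged over independent experiments. Efflux claims will rest on the rhodamine data, and resistance claims on minimum inhibitory concentrations.

Support for the medium choice is limited, and both growth dependence and injury are inferred. A pilot will therefore check both controls in YPAD, PBS, and PBS with 2% glucose.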